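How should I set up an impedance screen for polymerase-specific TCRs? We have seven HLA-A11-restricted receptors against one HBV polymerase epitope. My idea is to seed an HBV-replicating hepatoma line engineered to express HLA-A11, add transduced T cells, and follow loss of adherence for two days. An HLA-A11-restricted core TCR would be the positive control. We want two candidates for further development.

Start by trying several targets that differ in both polymerase level and cell background, and reject nothing on the hepatoma line alone. Add a high-polymerase derivative and an unrelated adherent HLA-A11 line expressing polymerase, each beside matching cells without antigen.

The reason comes from HLA-A2. Some TCRs against envelope S172 are unresponsive to HBV-replicating HepG2.2.15, but not all of those are inactive: killing of infected HLA-A2 HepaRG does occur. Meanwhile, CD8 cells against core C18 kill HepG2.2.15, so a control like yours would miss the problem. That is good reason to check your own epitope and line.

After assembling the panel, proceed as follows.

1. Collect supernatant for IFN-γ as well as recording impedance, because cytokine and killing can disagree.

2. If a negative line leaves you undecided, give it a strongly expressed, full-length polymerase construct with the matching epitope, or empty vector. Check expression and take both measurements again. Rescue means you keep the receptor, noting a possible need for high antigen. Without rescue, disregard that line unless another TCR to this epitope responds to it without peptide loading.

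3. Advance anything that specifically recognizes processed antigen on any target. Eliminate a receptor for lack of recognition only when all targets are negative and one of them is known to present the epitope.

4. Order the survivors by function instead of multimer brightness. CD4 transductants are one practical way to do this, but run CD8 cells too so that you catch receptors that need that subset.

5. Verify the leaders on infected liver cells, which a transfectant cannot replace. You could adapt the HLA-A2 HepaRG protocol by transducing HLA-A11 instead. It uses four weeks of differentiation in 1.8% DMSO, overnight infection at MOI 200 with 5% PEG, and, ten days later, 44 hours with T cells without hydrocortisone. Read IFN-γ, ALT, HBeAg and viral DNA per well.

Choose your two candidates from those that hold up on the infected cells.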